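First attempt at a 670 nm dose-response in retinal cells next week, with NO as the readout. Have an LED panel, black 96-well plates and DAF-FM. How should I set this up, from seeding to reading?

I'd start with one irradiance and vary the exposure time, loading the dye before illumination so you catch any early NO release. Assuming an adherent line such as ARPE-19, seed 10,000 to 20,000 cells per well in 100 µL and use them near confluence, about two days later. Clear-bottom plates let you inspect the cells. Fill the outer wells with buffer and leave gaps between dose groups.

Beforehand, measure irradiance at cell height across the panel, through the lid if you'll use one. At 20 mW/cm², exposures of 50, 150, 250, 500 and 1,000 seconds give 1, 3, 5, 10 and 20 J/cm². A wide range helps because responses can plateau, or peak and then fall. Test the longest exposure on a dummy plate, and add a fan or more distance if it warms by over about 1 °C.

Check that your dye is the cell-permeant diacetate form. Dilute the DMSO stock freshly to 5 µM in phenol red-free HBSS with calcium, magnesium, glucose, 20 mM HEPES and 8 mM sodium pyruvate. Load for 30 minutes at 37 °C in the dark, wash gently twice, and rest for 20 minutes in the same buffer with 100 µM L-arginine. Keep the pyruvate in throughout exposure and reading. In retinal pigment epithelial cells, red light can raise the NO signal with pyruvate, do nothing without fuel and lower it with succinate, so don't assume glucose alone will do.

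Use six wells per dose, including a covered sham. Add unloaded cells for background, illuminated cell-free dye for artifacts, and 100 µM fresh DEA NONOate as a positive control, well away from the other wells. Read a baseline at about 495 nm excitation and 515 nm emission, or with fluorescein filters. Uncover groups in turn so that all exposures finish together, then read immediately and every 10 minutes for at least two hours at fixed gain, since the response can dip and rebound.

Subtract background, divide each well by its baseline, and compare with sham. Expect modest changes, and repeat on three days with the dose positions shuffled. If the donor works but the light does nothing, try a lower irradiance, around 1 mW/cm², or image the cells for better sensitivity. A donor pilot this week will settle your loading and gain. The best fuel may differ for your line and wavelength, so also try 3 J/cm² with pyruvate, glucose, both and neither, each with its own sham.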